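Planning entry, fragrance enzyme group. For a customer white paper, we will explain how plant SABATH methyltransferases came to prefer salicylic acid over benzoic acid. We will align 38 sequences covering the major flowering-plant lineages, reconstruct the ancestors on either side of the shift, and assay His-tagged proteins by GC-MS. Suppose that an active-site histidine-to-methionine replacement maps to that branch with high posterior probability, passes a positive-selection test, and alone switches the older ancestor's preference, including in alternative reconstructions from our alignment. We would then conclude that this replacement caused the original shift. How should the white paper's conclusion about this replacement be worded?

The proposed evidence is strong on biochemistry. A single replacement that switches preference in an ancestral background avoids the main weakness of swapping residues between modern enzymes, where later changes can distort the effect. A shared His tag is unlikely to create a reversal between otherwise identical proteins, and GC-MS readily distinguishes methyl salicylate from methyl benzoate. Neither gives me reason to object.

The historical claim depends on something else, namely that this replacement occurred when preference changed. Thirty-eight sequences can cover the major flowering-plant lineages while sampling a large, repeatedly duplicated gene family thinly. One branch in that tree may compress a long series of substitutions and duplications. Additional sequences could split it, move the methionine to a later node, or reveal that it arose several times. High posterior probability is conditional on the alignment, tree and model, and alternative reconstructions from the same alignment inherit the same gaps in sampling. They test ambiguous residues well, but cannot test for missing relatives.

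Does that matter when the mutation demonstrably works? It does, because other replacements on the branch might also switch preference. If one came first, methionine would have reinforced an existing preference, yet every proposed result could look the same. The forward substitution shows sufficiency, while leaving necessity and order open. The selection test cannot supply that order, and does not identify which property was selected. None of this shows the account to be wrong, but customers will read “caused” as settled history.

The replacement sits in the active site, and that bears on its date as well as its effect. If methionine there improves the use of salicylic acid, selection could have favoured it separately in many lineages. Sample mostly those lineages, and several late gains collapse into one apparent ancient change. Its potency therefore cannot vouch for its age, since a convergent latecomer would pass the same assays. Even billing it as the leading candidate would rest on the placement that thin sampling leaves in doubt.

I cannot tell from these results whether it has been misdated, or name a safe number of sequences. The informative check is to add homologs within each lineage, particularly the early branches, then rebuild both ancestors and count the origins of methionine.

Write: “A single histidine-to-methionine replacement is sufficient to switch our reconstructed ancestral enzyme from benzoic to salicylic acid preference. Our 38 sequences do not establish when it arose, and it may have appeared independently in several lineages after the original shift.” Leave historical causation out unless that much denser analysis confirms its placement.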